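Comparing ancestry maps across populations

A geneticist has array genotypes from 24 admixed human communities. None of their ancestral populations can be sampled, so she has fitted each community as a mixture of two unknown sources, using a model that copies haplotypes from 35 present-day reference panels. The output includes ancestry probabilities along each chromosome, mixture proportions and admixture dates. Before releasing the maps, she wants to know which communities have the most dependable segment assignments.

Most analysts would first rank the fits by Fst between the inferred sources. Across real populations, however, that quantity can show almost no relationship with expected accuracy. The model recognises a source through the donors it copies. If every panel is about equally related to both sources, even very divergent sources are hard to separate. The more useful quantity is the panel contrast, Rst.

Begin by assigning each segment to its most probable ancestry, which yields partial genomes for sources a and b. Set aside fits with almost nothing assigned to the minor source, since their Fst is meaningless.

Next, estimate Fst, written F, between the sources and between each source and every panel p. Because source sample sizes change along the genome, use the Weir–Cockerham estimator with site-specific counts, summing numerators and denominators over sites before dividing. Then calculate

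Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

An equidistant panel contributes zero. Now obtain expected accuracy from haploid ancestry probabilities X at G positions:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

For diploids, take X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

Interpret the three statistics together. Low accuracy with low Rst suggests inadequate panels, especially if source Fst is substantial. Low accuracy with high Rst suggests old admixture or a very small minor contribution.

Rst has no established cutoff and depends on the panels included, so rank only fits with comparable panels. For those at the bottom, check whether one panel is closest to both sources, and date the admixture independently. Their dates may be too young despite narrow bootstrap intervals.

Finally, expected accuracy assumes a correct model and tends to be optimistic, particularly with poor panels. Gauge this by simulating admixture with the true sources withheld from the donors. Rst itself is a modest indicator with limited validation, best used for diagnosis.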